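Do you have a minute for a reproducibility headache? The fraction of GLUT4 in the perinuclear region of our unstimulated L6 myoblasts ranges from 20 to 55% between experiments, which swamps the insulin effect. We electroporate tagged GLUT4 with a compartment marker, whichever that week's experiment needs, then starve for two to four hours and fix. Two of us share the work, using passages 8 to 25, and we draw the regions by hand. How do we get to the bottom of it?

I'd suspect the changing compartment marker first. Overexpressed Rabs, syntaxins and lipid probes can all shift GLUT4, so each week may be a different experiment. Sort your existing basal values by marker, then by operator, starvation time and passage. Also have both of you score the same 20 or so blinded images, which separates drawing differences from real ones in an afternoon.

If the values follow the marker, electroporate GLUT4 alone against GLUT4 plus each marker on one day. If you use 2xFYVE or p40phox PX, stain Rab11 too, even in dim cells. These probes sequester PI3P and can disperse the perinuclear recycling compartment in fibroblasts, though L6 may differ. If a marker is responsible, switch to antibody staining for the compartments. Keep the GLUT4 DNA amount and expression time fixed, and analyse only modest expressers, since excess GLUT4 spills out of its storage compartment.

If your scores disagree, use an automated region, such as a fixed-width ring around the nucleus, on background-subtracted sum projections. That's worth doing anyway.

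Culture drift comes next. Standardise on three hours of starvation, a window of about five early passages, and one seeding density, since crowded L6 cells start differentiating. Check for mycoplasma too.

Always pair basal and insulin samples (100 nM, 20 minutes) from the same electroporation, and compare within experiments. If it's still noisy and your tag is exofacial myc or HA, measure surface over total GLUT4 instead. That is more sensitive to insulin, and should rise roughly twofold.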